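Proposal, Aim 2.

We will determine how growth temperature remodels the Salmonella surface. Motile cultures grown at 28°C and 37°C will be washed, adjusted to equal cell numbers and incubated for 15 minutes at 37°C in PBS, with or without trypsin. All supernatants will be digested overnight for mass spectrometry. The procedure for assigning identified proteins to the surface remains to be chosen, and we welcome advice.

Review. Readers may fear that trypsin will work at different rates in the two groups, but both are shaved at the same temperature.

My concern is the natural next move, which is to let each untreated tube stand for everything that isn't surface. A control can do that only if treatment leaves the release and recovery of other material alone. Otherwise, changes in that material are reported as changes in the target.

For washed Salmonella, the assumption is unsafe. Soluble exported proteins, notably FlgM, can be seen with trypsin and be missing from controls digested overnight, for reasons not yet established. Subtraction would inflate the surface lists, and any effect of growth temperature on these proteins could be presented as remodelling.

The aim should state that trypsin-only detection is insufficient to assign surface location. Specify that hits will be classed as surface-anchored, secreted or cytoplasmic before any comparison, and base the remodelling claim on the anchored class. Monitor ribosomal proteins and elongation factor Tu for each temperature and treatment, and check whether secreted hits follow them. Present secreted proteins found only after shaving separately, as cases of protease-dependent recovery.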